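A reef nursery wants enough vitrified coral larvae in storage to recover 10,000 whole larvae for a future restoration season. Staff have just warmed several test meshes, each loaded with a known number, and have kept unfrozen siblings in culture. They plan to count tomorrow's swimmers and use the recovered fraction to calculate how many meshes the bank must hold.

The required stock depends on how swimmers arise. Suppose N larvae are loaded and W survive whole. Others die or, apparently, crack into pieces, F of which look and swim like normal larvae. The swimmer count is then S = W + F, so S/N is only an upper bound on W/N. Deaths can keep S below N even when F is large.

Counting cannot separate W from F, but splitting divides volume. Therefore, count normally shaped, directional swimmers at 24 hours, and photograph about 100 at random against a scale, along with 100 untreated siblings. Fit ellipses and calculate V = (4/3)πb²c, with b the major and c the minor semi-axis. A markedly lower median suggests splitting, unless cryoprotectant alone produces similar shrinkage.

Dividing total swimming volume by the volume of an average larva gives whole-larva equivalents:

E = S × (mean swimmer volume/mean control volume).

Half-volume swimmers thus represent half the tissue their number implies. This estimate is unvalidated and does not count intact larvae. If sizes have shifted, 10,000/S meshes is only a minimum and could leave the nursery far short.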